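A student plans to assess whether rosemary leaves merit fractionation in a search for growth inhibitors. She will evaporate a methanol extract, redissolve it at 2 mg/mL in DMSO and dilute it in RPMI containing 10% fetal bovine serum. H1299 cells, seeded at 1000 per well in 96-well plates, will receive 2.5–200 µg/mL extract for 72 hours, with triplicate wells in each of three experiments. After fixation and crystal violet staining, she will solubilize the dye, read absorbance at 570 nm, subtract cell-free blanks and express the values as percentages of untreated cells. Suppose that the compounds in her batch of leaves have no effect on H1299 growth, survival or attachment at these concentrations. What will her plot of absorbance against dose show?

If the leaf compounds do nothing, I need to ask what else changes with dose. The methanol is evaporated, so little should reach the cells. The DMSO stays, and the stock is only 2 mg/mL. Reaching 200 µg/mL therefore takes a tenfold dilution, which leaves 10% DMSO in the well. Likewise, 100 µg/mL carries 5%, 50 µg/mL carries 2.5%, 20 µg/mL carries 1% and 2.5 µg/mL carries 0.125%.

Is that enough to matter? As a rough guide, lines like H1299 tolerate up to 0.5% for three days, slow down at 1–2%, and largely stop growing or die at 5% and above. Sparsely seeded cells need several doublings to build their signal, so even modest slowing will show, and dying cells will detach and wash away before staining. Her untreated wells contain no DMSO, and her blanks contain no cells, so neither corrects for this.

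I also wonder whether plant pigments or precipitated resin could stick to the plastic and retain crystal violet. That might lift the highest-dose readings slightly, but after washing it is unlikely to approach the signal lost with an entire cell layer.

So I expect a convincing, reproducible inhibition curve caused by the solvent. Absorbance should be near the untreated value at 2.5–10 µg/mL, fall to half somewhere around 25–60 µg/mL as a rough estimate, and approach the blank at 100–200 µg/mL. That could wrongly persuade her to fractionate. I would make the stock at 40–100 mg/mL, if it dissolves, hold DMSO constant at 0.5% or less in every well, and normalize to cells given that same vehicle. Her inactive extract should then give a flat line near 100%.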